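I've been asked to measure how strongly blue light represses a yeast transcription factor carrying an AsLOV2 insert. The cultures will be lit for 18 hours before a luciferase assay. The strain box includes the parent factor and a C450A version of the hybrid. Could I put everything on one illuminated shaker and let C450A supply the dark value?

That assumes losing the cysteine is enough. Yet AraC with an AsLOV2 C450A insert turns off in *E. coli* given 16 unbroken hours of blue light at around 6 W/m². If long exposure pushes the mutant domain into its lit state, my yeast factor could be vulnerable too.

So I need C450A and the parent on that shaker for all 18 hours at working intensity, each with a foil-wrapped twin. A lit-versus-wrapped difference in C450A alone would disqualify it as a control. I'll run those first, and take my dark value from wrapped cultures of the photoswitch itself.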